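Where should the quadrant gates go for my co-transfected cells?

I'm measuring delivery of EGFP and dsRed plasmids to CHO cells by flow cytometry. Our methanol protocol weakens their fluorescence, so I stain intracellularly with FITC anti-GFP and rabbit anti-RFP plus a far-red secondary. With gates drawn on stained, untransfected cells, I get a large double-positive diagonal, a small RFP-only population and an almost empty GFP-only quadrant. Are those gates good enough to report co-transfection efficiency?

No, you need EGFP-only cells stained with the entire panel. Some rabbit anti-RFP antibodies bind EGFP in addition to dsRed. That would lift your GFP-only events into the double-positive quadrant while leaving RFP-only events where they are. Real co-transfection also produces a diagonal, and untransfected cells cannot separate these explanations because they contain no EGFP.

1. Transfect each plasmid separately. Put both samples through the methanol protocol with all antibodies, and acquire them at the experimental settings.
2. Calculate compensation from proper single-fluorophore controls. Do not use the fully stained EGFP-only sample for this, as you could subtract antibody binding as though it were spillover.
3. Inspect far-red signal along the whole green axis of that EGFP-only sample. Any double-positive events there are false.
4. If you find them, prepare another tube without anti-RFP. A return to baseline implicates the primary. Otherwise, look into spillover, autofluorescence and secondary binding.
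5. Swap out a cross-reacting antibody and repeat both controls. You could also run live, unstained cells and read native EGFP and dsRed, although low dsRed expressers may be missed.
6. Redraw the gates so that EGFP-only cells are RFP-negative and dsRed-only cells remain positive, then recalculate the efficiency.

You can gauge the inflation in your existing data with p = (f − c)/(1 − c). The value f is the fraction of green events called RFP-positive in the experiment, c is the same fraction in the EGFP-only tube, and p is the true fraction. It requires comparable EGFP brightness and complete dsRed detection. If almost all control events are positive, the denominator approaches zero and you need a new stain.

The evidence behind this warning is a qualitative microscopy observation, so it says little about frequency or strength in cytometry. Plenty of RFP antibodies are specific, and the EGFP-only tube will show whether yours is.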